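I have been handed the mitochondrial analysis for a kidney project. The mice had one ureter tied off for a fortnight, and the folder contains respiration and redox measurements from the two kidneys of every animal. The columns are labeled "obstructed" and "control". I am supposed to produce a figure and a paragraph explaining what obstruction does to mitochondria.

What did that "control" experience? It handled extra filtration and shared blood with an injured kidney, so its mitochondria could be substantially impaired too. Subtracting the columns would erase any common decline. If they match, I can only write that I detected no side difference and cannot tell whether both changed or neither did.

To estimate the actual effect, I will request a new cohort with concurrent sham surgery, processed together. I will compare each kidney with sham, give confidence intervals, and reserve the paired comparison for describing asymmetry.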